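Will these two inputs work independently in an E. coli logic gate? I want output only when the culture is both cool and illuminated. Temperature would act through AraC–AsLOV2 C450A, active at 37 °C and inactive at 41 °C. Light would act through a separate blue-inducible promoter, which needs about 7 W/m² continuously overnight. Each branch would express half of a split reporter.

Test the temperature branch under your lamp before assembling anything. This hybrid turns off with 16 hours of continuous blue light around 6 W/m², C450A notwithstanding, so expect your cool, illuminated condition to give little output.

Using an ordinary reporter, grow the hybrid and unmodified AraC at 37 °C through your complete light program, next to foil-wrapped copies. If only the exposed hybrid loses signal, your inputs are coupled. Shorter exposures could conceivably separate them, subject to the same test. Since your promoter needs light all night, choose a temperature sensor without a LOV domain.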